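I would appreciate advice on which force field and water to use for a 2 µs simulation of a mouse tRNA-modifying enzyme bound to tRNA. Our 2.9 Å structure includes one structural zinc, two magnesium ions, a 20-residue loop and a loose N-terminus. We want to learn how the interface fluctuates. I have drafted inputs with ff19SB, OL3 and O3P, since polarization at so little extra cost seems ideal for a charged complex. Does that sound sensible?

I would replace O3P with fixed-charge water. Combined with ff19SB/OL3, it can disorganize proteins in a few hundred nanoseconds, and your loop, tail and metal sites are likely starting points. The damage is easily mistaken for richer sampling.

Build two systems, ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. You need both because OPC may disrupt the interface or the tRNA's tertiary fold over microseconds.

Give each matching ion parameters, 0.15 M salt and at least 10 Å of padding. Bond or restrain the structural metals. Minimize, then equilibrate with restraints on all solute atoms, then heavy atoms, then the backbone, then nothing.

Run four 500 ns replicas apiece before extending. Throughout the full 2 µs, follow interface contacts, tRNA elbow contacts, metal distances and separate protein and RNA RMSDs. View any region that becomes unusually mobile. Apply both hydrogen bond definitions to each system (under 3.0 Å and over 135°; under 3.5 Å and over 120°), since counts are sensitive to cutoffs at your resolution.

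These cautions rest on few systems, and stability does not establish accuracy, so compare with solution data if you can.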